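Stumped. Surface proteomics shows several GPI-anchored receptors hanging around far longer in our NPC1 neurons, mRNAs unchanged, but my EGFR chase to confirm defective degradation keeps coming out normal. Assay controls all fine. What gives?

Both results are probably right, because degradation defects can be cargo-selective and EGFR takes a different route. It is ubiquitinated and sorted by ESCRT proteins, whereas GPI-anchored proteins have no cytoplasmic tail and their sorting depends heavily on cholesterol and sphingolipids, which NPC1 loss disturbs. Normal EGFR clearance argues against a general failure of lysosomal proteolysis, but repeating it cannot confirm or exclude a defect for lipid raft cargo. Route is a plausible explanation that still needs testing in your cells.

Chase two or three of your actual hits instead, staying in neurons, since progenitors may not show the defect. Label the surface with cleavable sulfo-NHS-SS-biotin, about 0.5 mg/mL for 20 to 30 minutes on ice, and test these possibilities in order:

1. They may internalise slowly or recycle more. Warm for 5, 15 and 30 minutes, strip surface biotin with glutathione, and measure the protected pool. Rewarming and stripping again reveals recycling.
2. They may be shed less. Blot concentrated medium, looking for less released receptor relative to lysate.
3. They may enter normally but escape degradation. Follow total labelled receptor over 0, 6, 24 and 48 hours, and use antibody feeding to look for accumulation in filipin-positive compartments.

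Include transferrin receptor as a non-GPI comparison. Then see whether NPC1 re-expression corrects the altered step, judging rescue by your hits, since EGFR has no defect to correct. Hydroxypropyl-beta-cyclodextrin is quicker, but wash it out first because it also extracts surface cholesterol. If your antibodies are poor, a GFP-GPI reporter is a good fallback.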